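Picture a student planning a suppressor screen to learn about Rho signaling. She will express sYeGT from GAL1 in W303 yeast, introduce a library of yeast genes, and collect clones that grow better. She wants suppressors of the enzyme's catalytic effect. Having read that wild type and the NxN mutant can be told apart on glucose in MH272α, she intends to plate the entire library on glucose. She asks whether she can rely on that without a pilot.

No, she cannot. The pattern she read about is known in one strain, and whether it carries over to W303 has not been established. If her wild-type construct allows normal growth on glucose, the whole library will grow and she will have selected nothing.

Her reasoning is still sensible. In MH272α, uninduced sYeGT reduces growth while NxN grows, and galactose stops both. Where that holds, the customary screen on galactose asks a suppressor to do more than mutating the catalytic motif does. She could miss the very genes she wants. So she needs to find the condition that separates wild type from mutant in her own strain.

She begins with fresh W303 transformants carrying wild type, NxN or empty vector, maintained in selective glucose medium. She adjusts each to an A600 of 1.0, which is what ensures equal loading, and makes a fivefold dilution series. She spots 4 µL of each dilution on selective glucose and galactose agar, putting all three constructs on each plate. Then she incubates at 30 °C for three days, going to five if necessary.

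She reads the vector first, and if it fails she sorts out the strain or medium. If wild type alone is inhibited on glucose, glucose is her candidate condition. If both grow normally there, she scores galactose. If neither sugar separates them, she tries changing expression, starting with weaker induction when galactose stops both. Two equally blank galactose rows would not tell her that catalysis is irrelevant.

Finally, she compares the two proteins after brief induction, to make sure that better growth of the mutant does not just reflect less protein.

All of this costs far less than a wasted library. She should run the pilot, then screen under the condition where wild type is clearly inhibited and a comparably expressed NxN grows.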